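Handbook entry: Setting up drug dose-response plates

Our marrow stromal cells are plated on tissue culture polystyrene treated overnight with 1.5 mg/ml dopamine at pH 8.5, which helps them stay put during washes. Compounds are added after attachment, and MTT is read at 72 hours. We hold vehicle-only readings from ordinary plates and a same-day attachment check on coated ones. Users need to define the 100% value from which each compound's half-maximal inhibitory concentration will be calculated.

Define 100% using vehicle-treated cells on the same coating, read at the same time. Polydopamine alone tends to lift the signal above plain plastic for about 12 hours, then leave it lower over 24–72 hours. Contact with the film slows division, so fewer cells accumulate, each with normal activity. A plain-plastic reference would credit that deficit to the drug and exaggerate its potency.

Published experience is mixed, so validate this with your cells first.

1. Prepare uncoated and polydopamine-only wells. Keep collagen-grafted wells separate, because grafted collagen can raise the signal. Serum in the medium does not replace it.
2. Include several dopamine concentrations and coating times, since a dilute or brief treatment may have no detectable effect.
3. Seed at most about 4,000 cells per well in 96-well plates to leave room for growth.
4. Read at 6, 24, 48 and 72 hours. Divide coated by time-matched uncoated values to find the crossover, which an attachment check alone misses.
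5. Estimate cell number from DNA in parallel wells, and divide blank-corrected signal by it. An unchanged ratio with a lower total indicates fewer cells. Low signal alone does not prove toxicity.
6. Confirm slower division with EdU. During exponential growth, doubling time = elapsed time × ln 2 / ln(final count / initial count).
7. Measure the fraction retained after inverted centrifugation at 900 g for 10–15 minutes, because adhesion and growth need separate tests.
8. Expose MTT and its formazan to cell-free coatings, and repeat with an ATP assay, to detect interference. Test free particles on cells too, remembering that their harmlessness cannot exclude a contact effect.
9. Calculate percent response as 100 × blank-corrected treated signal / blank-corrected coated vehicle signal, and fit the curve. Report the surface with the result, because growth rate can itself affect apparent drug sensitivity.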